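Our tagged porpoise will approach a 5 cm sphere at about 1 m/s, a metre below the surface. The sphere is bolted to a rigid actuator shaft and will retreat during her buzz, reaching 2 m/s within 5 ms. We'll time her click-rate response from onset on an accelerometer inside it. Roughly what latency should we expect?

Timing from a sensor in the target raises the question of whether it feels anything before the animal could. For that to inflate a latency, there must be some preliminary movement that leaves the cue unchanged. A slack line provides it by tightening and rotating a sphere, probably undetected, for around 100 ms before the echo range reverses.

Your bolted sphere has no slack to lose and cannot swivel. Its first movement is the retreat itself, and it outruns her within 5 ms, so acceleration onset and range reversal practically coincide. Use the accelerometer onset as planned. For so abrupt an escape, roughly 50–150 ms is a reasonable expectation.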